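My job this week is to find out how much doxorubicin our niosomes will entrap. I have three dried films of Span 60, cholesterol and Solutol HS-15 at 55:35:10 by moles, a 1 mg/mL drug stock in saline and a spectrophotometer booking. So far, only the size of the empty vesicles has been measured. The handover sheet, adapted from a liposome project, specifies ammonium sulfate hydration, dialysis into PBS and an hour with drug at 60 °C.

I should load at room temperature with pH 9 Tris outside. This membrane needs no warming to pass doxorubicin, and the sheet's hot incubation would probably spend the gradient. Keeping PBS would cost about half the measured entrapment. The likely reason is charge: the permeable fraction is about 1/(1 + 10^(8.2 − pH)), which climbs steeply between pH 7.4 and 9.

I will hydrate in 120 mM ammonium sulfate, sonicate, extrude and exchange into 0.1 M Tris, pH 9.0, at the last moment. Each 900 µL of vesicles, containing about 1 mg of membrane, gets 100 µL of stock and stays in the dark.

At 15, 30 and 60 minutes, I will save whole suspension and spin another aliquot at 4 °C. After equal dilution in 1:1 isopropanol and Tris, readings at 482 nm against matched standards give percent entrapment as 100 × (1 − supernatant/total).

Tris-filled vesicles will show how much uptake needs no gradient. A spun drug-only tube and before-and-after totals will expose precipitation and degradation. Since the evidence is slim, I will also heat one aliquot.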